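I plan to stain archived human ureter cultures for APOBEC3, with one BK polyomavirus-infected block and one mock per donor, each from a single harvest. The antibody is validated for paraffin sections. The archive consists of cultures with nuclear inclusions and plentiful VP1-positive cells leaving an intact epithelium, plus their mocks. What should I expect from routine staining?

Paraffin processing can mask epitopes, but your antibody's validation covers that.

A single harvest can also miss a slow response, much as a brief assay makes a sluggish bacteria-bursting enzyme look dead. That error requires stopping before the response is due. It happens in ureter fixed on day 14, which can be rich in viral proteins and almost devoid of APOBEC3. Your inclusions and departing cells, however, place these blocks in the late, cytopathic stage that APOBEC3 accompanies, the very stage that a day 21 harvest aims to catch.

Go ahead and stain as usual. Expect patches of signal above mock levels around the extrusion sites, mainly in neighbouring cells that lack viral proteins.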